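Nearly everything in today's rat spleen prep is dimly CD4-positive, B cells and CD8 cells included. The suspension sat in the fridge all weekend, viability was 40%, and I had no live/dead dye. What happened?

Almost certainly, dead cells bound the antibody nonspecifically. At 40% viability, that plus increased autofluorescence can make everything look dimly positive. I wouldn't report these percentages, though tight scatter and singlet gates may give a rough look at the CD4-bright cells.

For the repeat:

- Stain a fresh spleen the same day, aiming for over 85% viability. If you must wait, stain and fix first.
- Include a viability dye. DAPI or propidium iodide at about 1 µg/mL works for unfixed cells, but use a fixable dye if fixing.
- Block with anti-rat CD32 and include CD3, since rat monocytes really are CD4-dim and most marginal zone B cells carry CD4, some as brightly as T cells.

CD4 on just that B cell subset (IgM-high, IgD-low) is expected. If live B cells still look positive across the board, run a control lacking only anti-CD4. A persisting signal suggests a compensation error, while one that disappears means you should titrate the antibody down.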